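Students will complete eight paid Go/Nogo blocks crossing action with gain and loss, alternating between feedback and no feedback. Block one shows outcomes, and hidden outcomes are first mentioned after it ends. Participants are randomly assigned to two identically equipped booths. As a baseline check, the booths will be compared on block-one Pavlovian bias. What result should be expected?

Model answer: The session includes stretches in which valued cues persist but choices have no visible effect, which may reduce perceived control or promote caution. In this task, such stretches lower pressing mainly for loss cues and enlarge measured bias, even as accuracy improves.

That may well happen here, but to affect this comparison it would have to reach the trials being scored. Those all carry feedback, and finish before anyone experiences or hears of its removal.

Given random assignment and identical equipment, expect the booths to differ only by chance. Calculate the usual bias score from the four block-one accuracies and compare the groups directly.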